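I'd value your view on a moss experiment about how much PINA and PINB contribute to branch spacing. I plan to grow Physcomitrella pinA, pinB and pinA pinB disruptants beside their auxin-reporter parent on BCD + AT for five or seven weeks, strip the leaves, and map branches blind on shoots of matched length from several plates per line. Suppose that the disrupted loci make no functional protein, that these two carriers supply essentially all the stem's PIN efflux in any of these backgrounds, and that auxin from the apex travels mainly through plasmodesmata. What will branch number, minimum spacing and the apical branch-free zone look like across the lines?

Auxin made at the apex passes down the stem, with some conjugated, degraded or lost along the way, and the remainder inhibits branch initiation. If it travels mainly through plasmodesmata, removing membrane carriers leaves its principal route open.

Residual PIN activity could conceal a phenotype only if it carried a substantial share of the original efflux. Here the disrupted loci make no functional protein and these two carriers supply essentially all stem PIN efflux, so the double mutant has no meaningful remainder. Compensation can matter only in the single mutants.

PIN loss could also change how much auxin stays in the apex or leaves, altering the supply to the stem or the growth of the shoot. Erasing the pattern would require a large change in that supply, whereas a modest shift is more plausible with the main route intact. At the final mapping step, matching shoot lengths removes most of the effect of growth on branch counts.

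Branch number, minimum spacing and the apical branch-free zone should therefore be broadly similar across all four lines at either age. Any small deviation is likeliest in the double mutant, which should still have spaced branches below a clear branch-free zone. That similarity would correctly indicate a minor contribution from PINA and PINB.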